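How can a good antibody overlook a protein that is right there? I've been reading about Siglec-1, an immune receptor that clings to sugars on its own cell. One high-affinity antibody undercounts it until those sugars are removed, while another is hardly affected.

Then there are antibody fragments that decorate isolated HIV envelope subunits but not the closed, three-part assembly, probably because the subunits screen one another. My note on both is that recognising a protein in one setting doesn't promise recognition in another.

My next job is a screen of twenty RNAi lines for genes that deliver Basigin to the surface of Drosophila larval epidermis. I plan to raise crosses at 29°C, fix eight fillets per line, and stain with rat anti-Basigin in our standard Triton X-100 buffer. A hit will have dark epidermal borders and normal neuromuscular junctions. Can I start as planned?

I would be letting a site in one environment vouch for that site in another, after fixing both. Different neighbours can mean different access. The junctions may resemble the free subunits, and the epidermis the sugar-bound receptor, in which case every line could look like a hit.

Triton may spoil even the junction staining, since this antibody reportedly needs Tween-20, but changing detergent alone would leave me with those false hits. Fixed-first epidermis gives no specific signal with this antibody even when junctions stain well. Epitope masking is only a guess at the reason, and the known solution involves no stripping step.

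I'll rewrite the protocol so that freshly dissected, living fillets get 15 minutes in primary, at 1:100 in plain saline. Three PBS rinses and 18 minutes in 4% paraformaldehyde will follow, with Tween-20 replacing Triton thereafter. Before scoring any line, I'll require clear epidermal borders in that batch's control larvae.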